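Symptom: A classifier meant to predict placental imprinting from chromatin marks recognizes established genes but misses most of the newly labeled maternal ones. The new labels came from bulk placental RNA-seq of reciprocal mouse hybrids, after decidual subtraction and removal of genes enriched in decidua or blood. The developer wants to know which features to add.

The usual response is to trust the filtered labels and expand the model, but those labels may describe maternal cells. The narrow maternal layer adjoining invasive trophoblast enters placental samples while being swamped in bulk decidua. Its genes can thus survive subtraction and enrichment filters with strong reciprocal bias, despite balanced ratios elsewhere.

Remove the new maternal genes from training and testing, without relabeling them as negatives. Check their location in spatial single-cell data, and restore each only when verified fetal cells show allelic bias. Retrain on validated genes before adding features.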